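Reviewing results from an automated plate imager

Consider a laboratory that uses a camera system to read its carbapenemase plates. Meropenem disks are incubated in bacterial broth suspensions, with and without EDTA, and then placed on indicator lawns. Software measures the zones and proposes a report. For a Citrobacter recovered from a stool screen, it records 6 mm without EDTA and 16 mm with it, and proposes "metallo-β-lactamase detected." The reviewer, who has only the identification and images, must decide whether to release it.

The report should read "carbapenemase and enzyme class unconfirmed," with interim precautions in place. Precise imaging cannot correct what happens in the tube, where cells are several hundred times denser than in an MIC test. At that density, a weak chromosomal class A enzyme, such as SED-1 of Citrobacter sedlakii, can apparently consume the meropenem. EDTA may then preserve the drug by suppressing susceptible cells, which looks like metalloenzyme inhibition. The evidence for this explanation is thin, and the error rate is unknown.

The reviewer should order carbapenem and ceftazidime-avibactam MICs, carbapenemase PCR, and a repeat assay comparing imipenem with imipenem-relebactam. Known serine and metallo-β-lactamase producers belong in the same run. Relebactam does not inhibit metalloenzymes, so a restored zone points toward a serine enzyme.

Susceptible MICs and negative PCR cannot close the case, since producers of the metalloenzyme IMP-27 can escape PCR and remain susceptible to ertapenem and ceftazidime-avibactam. The flag should be dismissed only after inhibitor testing or sequencing, and any isolate that remains ambiguous should be sequenced.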